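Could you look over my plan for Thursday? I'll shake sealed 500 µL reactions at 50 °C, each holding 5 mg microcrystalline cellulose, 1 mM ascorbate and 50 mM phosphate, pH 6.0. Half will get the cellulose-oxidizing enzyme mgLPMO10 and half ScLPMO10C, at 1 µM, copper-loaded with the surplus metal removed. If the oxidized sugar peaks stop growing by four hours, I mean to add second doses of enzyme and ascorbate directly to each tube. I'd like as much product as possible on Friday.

Keep the second dose of enzyme and drop the second dose of ascorbate. In your conditions, both mgLPMO10 and ScLPMO10C reactions stop because functional enzyme is exhausted, while cellulose and reducing power are still available. Ascorbate by itself won't revive them. Including it with new enzyme leaves you with less product than enzyme alone, particularly for ScLPMO10C.

At four hours, give each tube 0.5 nmol of its own enzyme, which supplies a further 1 µM. Close it, return it to the 50 °C shaker, and harvest 20 hours later.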